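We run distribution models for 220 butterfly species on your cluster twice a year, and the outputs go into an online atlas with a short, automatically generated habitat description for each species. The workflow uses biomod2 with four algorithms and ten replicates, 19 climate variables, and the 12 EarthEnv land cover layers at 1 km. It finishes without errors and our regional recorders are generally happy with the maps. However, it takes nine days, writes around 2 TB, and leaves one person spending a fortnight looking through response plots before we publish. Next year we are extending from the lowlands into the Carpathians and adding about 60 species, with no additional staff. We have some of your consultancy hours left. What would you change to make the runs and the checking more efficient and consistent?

I would cut the predictors first, then review only flagged species.

- Use about six climate variables and five merged cover groups. EarthEnv classes total roughly 100, so omit one, and base habitat descriptions on scores at records versus background, since individual curves can mislead.
- Replace ten replicates with five spatial folds, and project only final models, saved as compressed integers.
- Run species as a cluster job array, refitting only those with new data.
- Flag poor validation, fewer than 30 records, range changes above 20 percent and conflicts with known habitat. Review those plus a random tenth.
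- Map each cell's highest land class score before merging. Hold habitat text for review where records score well below background, since apparent avoidance or edge preference may reflect disagreement among EarthEnv's source maps, especially in mountains.
- Refit everything once with Carpathian records and background, flagging extrapolation.

I would spend the consultancy hours building those checks and comparing both workflows on 20 varied species, including mountain specialists, before switching.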